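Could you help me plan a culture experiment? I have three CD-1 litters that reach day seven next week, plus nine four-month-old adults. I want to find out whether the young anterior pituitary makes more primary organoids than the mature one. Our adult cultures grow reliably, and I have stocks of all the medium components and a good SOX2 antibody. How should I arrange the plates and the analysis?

Neonatal pituitary cells form far fewer organoids in rich adult medium than in a pared-down one, whereas adult cells do about equally well in either. Using only your current recipe could therefore hide the difference you are seeking.

Mix a second medium from your supplemented base, keeping RSPO1, EGF, SB202190 and cholera toxin at your normal doses. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

Pool pups by litter and adults in threes, giving three preparations per age. Put each preparation into both media at 10,000 cells per dome, feed them together, and count before the first passage.

Make the age contrast in pared-down medium your primary result. Fit age, medium and their interaction, with pool as a random effect. Stain each starting suspension for SOX2 so that you can report yield per stem cell as well as per cell plated.

This approach is not widely replicated, so check that your pups gain and your adults lose nothing detectable. The organoids should stain for SOX2 but not for pituitary hormones.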